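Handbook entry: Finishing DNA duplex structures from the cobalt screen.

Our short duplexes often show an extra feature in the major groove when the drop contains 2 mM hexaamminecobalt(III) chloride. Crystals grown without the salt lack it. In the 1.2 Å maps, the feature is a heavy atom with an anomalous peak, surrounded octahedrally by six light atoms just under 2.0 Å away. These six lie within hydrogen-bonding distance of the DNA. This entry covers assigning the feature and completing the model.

1. Note what binds the metal. Stray zinc is a concern when ligands such as histidines and carboxylates take up free ions, because it can outcompete the added metal. Here the DNA binds an intact, exchange-inert complex whose cobalt zinc cannot replace, so zinc-edge data are unnecessary.
2. Place hexaamminecobalt(III) on the anomalous peak with standard restraints, because its geometry is well established.
3. Refine one occupancy for the whole group, because it binds as a unit.
4. Inspect the difference map to catch alternative orientations, then report the complex as usual.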